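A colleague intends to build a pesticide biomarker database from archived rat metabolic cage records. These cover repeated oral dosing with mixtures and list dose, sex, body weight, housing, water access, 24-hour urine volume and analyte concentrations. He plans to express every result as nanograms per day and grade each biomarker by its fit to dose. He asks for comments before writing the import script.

The telling detail is that these are full-day collections from cage-housed rats. In uniformly kept, freely drinking females given pesticide mixtures, daily amount fits dose just marginally better than concentration for most polar metabolites, and reportedly less well for other analytes. Converting everything could therefore downgrade useful markers.

The script should work within each experiment, scaling volume and amount per kilogram where weights differ. Where volume moves with dose, it should publish both measures. Elsewhere it should centre log concentration and log volume on their dose-group means and regress the first on the second. A confidence interval wholly below −0.5 shows that conversion cuts log-scale scatter, making amount the first candidate. Other analytes stay in concentration, with a secondary analysis of amount if the interval straddles −0.5. Grades should reflect rank correlation and adjacent-group separation as well as R².

Males or water-restricted animals might behave differently, so their records need both versions compared. For the rest, he should make ng/mL the default field and store volume beside it.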